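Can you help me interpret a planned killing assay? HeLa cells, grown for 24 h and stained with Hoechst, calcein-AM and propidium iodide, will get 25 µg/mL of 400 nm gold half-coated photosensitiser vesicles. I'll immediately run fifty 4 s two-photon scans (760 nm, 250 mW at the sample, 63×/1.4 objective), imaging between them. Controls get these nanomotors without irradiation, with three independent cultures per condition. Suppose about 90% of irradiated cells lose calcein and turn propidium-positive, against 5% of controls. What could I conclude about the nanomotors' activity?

Let's sit inside one of these cells. We have Hoechst bound to our DNA, and a 760 nm beam starts sweeping through us. Assuming a typical 80 MHz femtosecond laser, 250 mW means about 3 nJ per pulse, focused by that objective to roughly 10¹²–10¹³ W/cm². That approaches optical breakdown, and is ten or more times the power normally tolerated in live imaging.

Our NADH, flavins and Hoechst all absorb by two-photon excitation, generating reactive oxygen species and DNA damage. The scans return fifty times, delivering 50 J to the field over 200 seconds, with little time for repair. We would probably bleb, leak calcein and admit propidium with no nanomotors present. Bleaching could explain some calcein loss, but propidium entry indicates real membrane damage.

Where are the vesicles meanwhile? They have only just arrived. Diffusing at roughly 1 µm²/s, they wander a few tens of micrometres during the run, so some touch us, but few are internalised. Nearby gold could add heating damage, though we may be dying already. Our control neighbours never see the beam, so their 5% only shows low short-term toxicity in the dark.

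We can therefore conclude that irradiation with nanomotors present kills cells, but cannot credit the nanomotors, because the laser alone could well produce the 90%. We should irradiate identically stained, particle-free cells, reduce the power until they survive, perhaps starting at 5–10 mW, and omit Hoechst until afterwards. Extra killing with nanomotors under those conditions would show activity. Attributing it to propulsion would also need comparable non-motile particles.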